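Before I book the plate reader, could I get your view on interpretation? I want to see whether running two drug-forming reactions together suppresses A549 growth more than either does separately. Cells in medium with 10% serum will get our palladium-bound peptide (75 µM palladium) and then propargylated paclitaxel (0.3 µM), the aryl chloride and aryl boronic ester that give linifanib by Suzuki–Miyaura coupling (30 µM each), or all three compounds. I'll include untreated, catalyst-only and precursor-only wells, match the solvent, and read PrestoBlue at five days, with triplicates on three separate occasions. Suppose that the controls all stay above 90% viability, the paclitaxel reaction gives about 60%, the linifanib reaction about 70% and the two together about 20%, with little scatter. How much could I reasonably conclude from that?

Let's imagine we get these numbers, publish an interpretation and later find it was wrong. What could have slipped past the controls? They show that the catalyst and precursors are individually tolerated, but they cannot tell us how much of each drug forms when the reactions share a well.

So we work backwards from 20% viability. Independent effects would give 0.6 × 0.7, or about 42%, and we are well below that. Could the building blocks simply have increased paclitaxel release? Hydrophobic association might bring prodrug and catalyst together, although serum already supplies plenty of hydrophobic binding sites, making that a weak candidate. The boronic ester could also reduce palladium(II) to palladium(0) and change its activity. Paclitaxel's response can be steep, so a rough two- to threefold increase in release might suffice. We have no evidence that this happens, and competition for palladium could equally slow uncaging. More importantly, either route would change our explanation while leaving it true that the combined treatment suppresses growth more.

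Now let's ask whether the suppression itself could be misleading. Three precursors together might be toxic, but adding 0.3 µM prodrug to 60 µM of tolerated building blocks is unlikely to cause such a fall, and including the full mixture among the precursor-only wells settles it. Palladium and solvent are matched. Dye interference would have to appear specifically on adding that trace of prodrug to the coupling reaction, which is also implausible.

We can therefore conclude that, at these doses, running both reactions together suppresses A549 growth substantially more than either alone, as read by PrestoBlue, and more than independent effects would predict. That answers your question, so book the reader. The result is consistent with both drugs forming and cooperating. To claim pharmacological synergy between them, we would also need their yields by LC-MS in the single and combined reactions, plus a dose matrix of the authentic drugs.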